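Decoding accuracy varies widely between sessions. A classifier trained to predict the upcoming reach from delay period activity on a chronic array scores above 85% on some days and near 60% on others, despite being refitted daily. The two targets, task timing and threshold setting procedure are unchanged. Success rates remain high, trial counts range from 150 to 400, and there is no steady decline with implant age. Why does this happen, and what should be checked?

The likeliest cause is daily variation in which neurons the array picks up. Delay selectivity often rests on a few channels, and refitting cannot replace lost signal. Behavior comes next, since an easy task can be performed well without planning early.

First subsample every session to 150 balanced trials and use the same regularized, cross-validated classifier, such as shrinkage LDA. If the gap closes, training set size was responsible. Sampling error at that count is roughly 8 percentage points either way, too little to explain repeated swings this large. Otherwise, check these in order:

- Compare noise, spike amplitudes and crossing rates on informative channels. An RMS-based threshold moves with the noise, so fix grounding or connector problems and try rethresholding at fixed voltages.
- Compare reaction times. Slower responses on poor days suggest less preparation, which variable delays and a tighter response deadline can encourage.
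- Inspect delay period hand position, force, EMG and gaze. Your best days may be inflated by leaning or looking toward the target, so rescore using still trials. Tiny movements can pass a stillness cutoff, so also check whether these signals predict the target on those trials, and do so better on your best days.
- Look for drift within sessions. If decoding works within blocks but transfers poorly between them, subtract a running baseline from each channel.

If nothing stands out, pool sessions after normalizing each channel, and report daily confidence intervals. Movement period decoding is also a useful shortcut: if it falls on the same days, suspect the recording, and if it holds, look harder at behavior.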